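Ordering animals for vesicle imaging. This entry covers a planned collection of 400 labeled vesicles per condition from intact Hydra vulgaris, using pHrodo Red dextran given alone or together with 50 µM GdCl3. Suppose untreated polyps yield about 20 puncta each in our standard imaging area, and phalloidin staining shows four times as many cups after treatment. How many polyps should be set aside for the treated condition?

An order for five treated polyps would assume that four times the cups means four times the vesicles. Gadolinium can markedly raise cup numbers in these animals with no detectable rise in pHrodo puncta, so five might supply only about a quarter of the target.

1. Calculate from the control yield, because it measures what you are collecting. Here, 400 divided by 20 gives 20 polyps per condition.
2. Pilot both conditions, because treatment could move that yield either way. Incubate intact polyps for 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with or without 50 µM GdCl3.
3. Wash in Hydra medium to remove free dye, then anesthetize in 2% urethane. Image at once, since urethane is cytotoxic.
4. Count puncta in the standard area. Do not record a flat count as failed closure, because the dye may instead be missing new or poorly acidified vesicles.
5. Set aside 20 treated polyps and 20 controls. Lower the treated number only after the pilot shows a repeatable gain in vesicles.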